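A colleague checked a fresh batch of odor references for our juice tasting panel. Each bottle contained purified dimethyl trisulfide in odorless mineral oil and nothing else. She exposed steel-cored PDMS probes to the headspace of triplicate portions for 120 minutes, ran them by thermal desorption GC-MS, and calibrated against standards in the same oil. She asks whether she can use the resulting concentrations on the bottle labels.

Routine probe sampling has a weakness when samples contain methanethiol: the thiol can disappear, possibly oxidizing on the steel, and trisulfide may read high. That is when a thin film and a glass-jacketed bar are worth using together. Her bottles hold only trisulfide and oil, so no thiol is available to inflate the peak. Her procedure suits this stable sulfide, and she can label the bottles as planned. Since reports on these samplers differ from lab to lab, she should make the ordinary check that her triplicates and a known standard agree with expectations.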